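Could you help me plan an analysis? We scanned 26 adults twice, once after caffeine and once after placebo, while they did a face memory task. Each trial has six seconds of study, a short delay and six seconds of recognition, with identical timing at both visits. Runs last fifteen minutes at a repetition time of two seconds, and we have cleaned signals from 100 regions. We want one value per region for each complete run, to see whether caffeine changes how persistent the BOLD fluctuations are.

Ordinary detrended fluctuation analysis will do this. Trials like yours need extra care when the study or recognition periods are cut out and joined. Doing so generally pushes the exponent above the intact run's value and towards that of segmented rest, which makes similarly processed references necessary. You want one value per complete run, however, so both visits stay intact and can be compared directly.

1. Take all 450 volumes for each region in their recorded order. Confirm that preprocessing was the same at both visits, and check whether head motion differed.

2. Subtract the mean of the series and form its running sum.

3. Divide that sum into windows of s volumes, trying logarithmically spaced sizes from about 10 to 100. Fit and subtract a quadratic in each window.

4. Calculate F(s), the square root of the mean squared residual across all windows of that size.

5. Plot log F against log s and select a range that is straight under both treatments. The trial rhythm can bend these curves, so look before fitting. The slope over that range is the Hurst exponent H.

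6. Randomly reorder the individual volumes and repeat the calculation. You should obtain values near 0.5.

7. Subtract each person's placebo H from their caffeine H in every region. Test these paired differences, control the false discovery rate across the 100 regions, and report confidence intervals. A single brain average could hide local changes.

A higher H means more persistent fluctuations over the fitted scales. It describes the run as a whole, including the responses to trials, whose schedule is the same at both visits. Caffeine also affects blood vessels, so report any difference as a change in BOLD dynamics without assuming that it is purely neural.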